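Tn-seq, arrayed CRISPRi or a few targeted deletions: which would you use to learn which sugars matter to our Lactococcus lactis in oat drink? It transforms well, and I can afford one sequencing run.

I'd make a few targeted deletions. Oat drink offers a short list of sugars, usually dominated by maltose or glucose depending on the manufacturer's enzyme treatment, with some sucrose and maltodextrins. That is too few candidates to need a genome-wide screen.

First measure sugars before, during and after a wild-type fermentation, by HPLC or enzyme kits, using one batch of drink. Spend the sequencing run on your strain's genome if you lack it, since sugar utilization varies widely between strains. Otherwise, save it for verifying the mutants.

Then block the pathways for whichever sugars disappear, starting with maltose phosphorylase and, if present, sucrose-6-phosphate hydrolase. Glucose is harder because it has several uptake routes, so expect to combine deletions. Confirm each phenotype in defined medium with single sugars, then compare viable counts, acidification and residual sugars in the drink, which is too cloudy for OD. Use three independent cultures and complement any mutant that matters. The hydrolase mutant may accumulate inhibitory sucrose phosphate, so also grow it on the drink's main sugar with and without sucrose. If sucrose slows it, its defect in the drink could overstate sucrose's value as food.

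Sample every couple of hours early on, because acid often stops growth before sugar runs out and makes endpoints look alike. A mutant with no defect may simply have switched sugars, which the sugar measurements will reveal.

Arrayed CRISPRi becomes better once you have more than about ten candidate operons. Tn-seq earns the run if your question widens to everything needed for growth in oat drink.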